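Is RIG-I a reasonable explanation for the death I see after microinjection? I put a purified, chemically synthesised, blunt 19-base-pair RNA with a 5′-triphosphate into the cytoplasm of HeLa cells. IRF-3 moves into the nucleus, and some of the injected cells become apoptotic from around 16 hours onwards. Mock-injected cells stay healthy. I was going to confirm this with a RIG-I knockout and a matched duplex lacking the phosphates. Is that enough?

Yes, that is a sound way to test it. The case that needs more care is long dsRNA, such as poly I:C. There, PKR shuts down translation, cFLIP disappears, and endosomal signalling through TRIF helps to kill the cell rapidly, even though the RNA was injected. A purely cytosolic interpretation then leaves out part of the mechanism.

Your duplex has only 19 base pairs. PKR needs roughly 30 for efficient activation and TLR3 roughly 40 or more, so your RNA is too short to set up that cooperation. A blunt triphosphate end is the classic RIG-I ligand, and late, incomplete death fits the route through IRF-3 and interferon.

Go ahead and inject equal amounts into parental and RIG-I knockout cells, with a tracer to identify recipients. Run the unphosphorylated duplex and buffer alongside them. Score nuclear IRF-3 early and follow survival for at least 24 hours, since death starts late. If both responses depend on RIG-I and on the triphosphate, report RIG-I-dependent apoptosis. You do not need acidification inhibitors or combined stimulation to support that claim.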